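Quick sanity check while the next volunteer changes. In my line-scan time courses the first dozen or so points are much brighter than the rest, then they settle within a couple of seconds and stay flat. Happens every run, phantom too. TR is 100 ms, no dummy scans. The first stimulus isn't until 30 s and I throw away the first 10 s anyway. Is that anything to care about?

No, that's just the magnetisation settling into steady state. It starts fully relaxed, so the first excitations give more signal, and with a 100 ms TR and no dummy scans, a couple of seconds of settling is what you'd expect, in a phantom too.

Discarding 10 s removes it comfortably and still leaves 20 s of baseline. Just drop those 100 points before filtering or normalising, and shift your stimulus times to match. Carry on with the next volunteer as you are.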